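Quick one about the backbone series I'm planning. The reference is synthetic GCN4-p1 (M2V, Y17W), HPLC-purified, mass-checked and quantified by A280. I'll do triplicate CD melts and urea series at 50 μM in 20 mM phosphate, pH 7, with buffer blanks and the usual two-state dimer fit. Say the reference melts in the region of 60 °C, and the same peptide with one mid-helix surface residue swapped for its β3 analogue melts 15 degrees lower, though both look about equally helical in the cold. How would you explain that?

Let's ask what CD sees: the average helical conformation of the backbone. In the cold, both peptides can be almost fully folded despite quite different stabilities, since 95% and 99% folded look nearly alike. If the β3 residue prevented assembly, we would see much weaker helicity and lose the cooperative melt.

Could M2V and Y17W make our reference misleading? Position 2 is at the fraying end, where valine suits the core pattern, and position 17 is outside the core. A melt near 60 °C fits an intact GCN4 coiled coil, and both peptides carry the same changes. Tryptophan contributes a little to far-UV CD, but nowhere near enough to mimic this shift. Dimer melting also depends on concentration, but a 10% A280 error would move it by roughly a degree or less.

So we have real destabilisation of a largely preserved fold. The β3 residue keeps the side chain but adds a backbone methylene, introducing another rotatable bond and perturbing local hydrogen bonding and solvation. Because folding and dimerisation are coupled, even a surface change costs stability, and we pay twice per dimer. The urea series should confirm the lower stability, although the melting shift alone can't divide the cost between entropy and enthalpy.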